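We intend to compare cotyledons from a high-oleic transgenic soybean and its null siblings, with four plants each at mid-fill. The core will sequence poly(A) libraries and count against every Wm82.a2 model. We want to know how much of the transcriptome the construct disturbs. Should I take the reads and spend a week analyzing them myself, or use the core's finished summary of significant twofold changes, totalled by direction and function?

The choice turns on whether you can see what went into a total. Wherever a reference holds many copies of nearly the same thing, one fluctuation can score a hit at every copy, and a summary makes those hits look like independent events.

In Wm82.a2, dozens of ribosomal DNA segments carry ordinary gene identifiers and pick up residual rRNA reads. If your transgenic libraries happen to hold less rRNA, possibly for reasons of extraction, the summary would credit the construct with silencing dozens of genes. An excess would look like activation.

Take the reads, because those models need to be found and tallied separately. They can survive filters on significance, fold change, abundance and splice variants, and may account for a quarter to a third of one direction, though your share could be quite different. Run barrnap on the genome and intersect its rRNA predictions with the gene coordinates, since protein descriptions may be blank or misleading. Compare the fraction of rRNA reads between genotypes, exclude the flagged models, and only then normalize and test. Present the higher and lower totals both with and without them.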